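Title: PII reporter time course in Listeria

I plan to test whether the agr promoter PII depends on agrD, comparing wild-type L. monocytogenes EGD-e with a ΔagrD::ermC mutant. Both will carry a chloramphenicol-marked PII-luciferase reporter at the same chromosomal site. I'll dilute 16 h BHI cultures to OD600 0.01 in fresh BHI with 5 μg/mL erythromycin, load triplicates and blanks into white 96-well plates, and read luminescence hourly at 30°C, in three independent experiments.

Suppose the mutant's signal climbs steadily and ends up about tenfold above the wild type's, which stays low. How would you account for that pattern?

Luminescence per well depends on both promoter activity and the number of active cells. Taken at face value, your pattern would mean that AgrD represses PII, which would be surprising for a system that normally activates its own promoter.

Could a growth difference be large enough to give a tenfold gap? Here it easily could. The medium contains 5 μg/mL erythromycin, and only the mutant carries ermC. The reporter's chloramphenicol marker does not protect the wild type, which is inhibited by well under 1 μg/mL. It will stay near OD600 0.01, and with translation blocked it will make little new luciferase. Meanwhile, the mutant can multiply by roughly tens of times, so even basal PII activity will produce a steadily rising signal.

The pattern is therefore best explained by erythromycin arresting the wild type, and it tells you nothing about dependence on agrD. Repeat without erythromycin, which the chromosomal replacement does not need for maintenance. Read OD600 in clear-bottomed plates and compare luminescence per OD at matched growth stages.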